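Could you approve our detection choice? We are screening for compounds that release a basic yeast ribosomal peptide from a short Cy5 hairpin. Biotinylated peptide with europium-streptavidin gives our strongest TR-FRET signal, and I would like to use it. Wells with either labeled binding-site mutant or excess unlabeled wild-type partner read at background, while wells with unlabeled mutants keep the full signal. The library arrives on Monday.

FRET reports that two labels are close, so brightness alone cannot establish specific binding. This matters when a signal survives mutation and competition, as streptavidin detection can with Tat and TAR. Yours disappears with either mutant and responds only to wild-type competitors, so it already reports the intended interaction. Go ahead with your brightest format, as there is no reason to change tags. Titrate the partners and streptavidin, confirm that Z′ exceeds 0.5 between uninhibited and competitor wells, and start screening in the same buffer.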